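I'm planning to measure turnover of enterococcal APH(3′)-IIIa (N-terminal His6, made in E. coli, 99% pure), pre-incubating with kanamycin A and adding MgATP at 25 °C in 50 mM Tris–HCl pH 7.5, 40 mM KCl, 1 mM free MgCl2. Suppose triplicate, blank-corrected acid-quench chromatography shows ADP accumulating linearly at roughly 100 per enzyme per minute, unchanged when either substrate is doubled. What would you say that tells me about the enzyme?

Let's follow the ADP from its source. ATP binds, its terminal phosphate goes to kanamycin, and ADP is left in the active site. Could that phosphate go to water instead? It can, but hydrolysis would need to run at tens per minute to change our reading, and this enzyme's intrinsic ATPase activity is far slower than its kinase activity. A contaminant at 1% would need thousands of turnovers per minute, which is unlikely and would show in a kanamycin-free reaction. Kanamycin A offers this enzyme one target, the 3′-hydroxyl, so we can count one ADP per drug molecule modified.

Next the ADP either leaves or is still bound when we quench. Acid unfolds the protein, so we collect both pools. Could bound ADP inflate the rate? It contributes at most one per active site, against roughly a hundred made each minute, and at steady state it shifts the intercept without changing the slope. Any ATP hydrolysed by the acid is covered by our blank.

Now we have a slope, and we need to ask what it times. To make another ADP, the enzyme must release its products and reload, so we are timing the whole cycle, roughly 0.6 seconds. Doubling either substrate changes nothing, so substrate binding isn't limiting, and linearity argues against appreciable depletion or accumulating product inhibition. Slow phosphate transfer and fast transfer followed by slow release could both give this line.

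We can conclude that the enzyme is active and effectively saturated, with a kcat of about 1.7 per second under these conditions, assuming all the protein is active. That is only a lower bound on the rate of phosphate transfer. ADP release is the likely slow step for this enzyme, but these data don't establish that. To test for slow release, we would quench at millisecond times and look for a burst of up to one ADP per site.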